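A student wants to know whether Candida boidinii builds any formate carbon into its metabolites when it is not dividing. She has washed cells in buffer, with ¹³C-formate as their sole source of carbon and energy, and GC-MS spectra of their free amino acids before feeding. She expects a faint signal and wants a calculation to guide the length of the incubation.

The tracer here is also the only fuel, and it yields just one NADH per molecule oxidised. Assimilation spends ATP and reducing power, so its rate may not hold.

Consider a pool of constant size Q, receiving fully labelled carbon at rate a and unlabelled biomass carbon at rate u. Outflow is a + u, so its labelled fraction E obeys

Q dE/dt = a − (a + u)E.

Thus E moves towards a/(a + u). With constant rates, waiting never hurts. But if starvation lowers a until that ratio is below E, enrichment falls. At a = 0, it decays as exp(−ut/Q), however much formate is added.

She should therefore harvest while formate is still being consumed, at about 24 hours. At each feed, she should calculate uptake as (concentration after the last feed − concentration now)/(elapsed time × cell density), harvesting sooner if it drops sharply.

The timing rests on limited evidence from Komagataella phaffii, and starvation is an inferred cause. Extra samples at 2 and 72 hours, each with an unlabelled control, would test the schedule in her species.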